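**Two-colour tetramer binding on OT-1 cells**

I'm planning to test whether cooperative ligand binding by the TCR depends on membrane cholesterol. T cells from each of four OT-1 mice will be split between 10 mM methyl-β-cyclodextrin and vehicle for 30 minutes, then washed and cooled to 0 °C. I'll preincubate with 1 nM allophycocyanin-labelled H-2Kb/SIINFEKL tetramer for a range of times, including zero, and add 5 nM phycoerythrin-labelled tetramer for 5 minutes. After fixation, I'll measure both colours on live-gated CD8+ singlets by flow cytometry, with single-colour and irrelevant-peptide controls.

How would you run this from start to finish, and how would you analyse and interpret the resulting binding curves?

A false conclusion could arise if cyclodextrin removed surface TCR, which neither single-colour nor irrelevant-peptide controls would reveal. However, cyclodextrin extracts sterol, and major loss of transmembrane receptors from surviving cells within 30 minutes is unlikely. Modest loss would mainly scale the curve down, which normalisation to each treatment's own zero time largely cancels. Erasing a rise would require enough loss to dismantle clusters, and TCRβ staining of parallel aliquots would expose that. Toxicity is more plausible at 10 mM, but should be manageable by excluding damaged cells.

Treat each mouse's paired samples at 37 °C in serum-free medium, wash, apply a fixable viability dye and cool fully in serum-free buffer. Block both tetramers with free biotin. Stagger preincubations, for example 0, 2, 4, 8, 12 and 20 minutes, at equal cell density, then add PE tetramer for exactly 5 minutes. Fix cold, wash, and only then stain CD8 with a fixation-compatible clone, since CD8 antibodies can alter tetramer binding. Confirm depletion with filipin in spare cells.

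Subtract irrelevant-tetramer background from compensated median fluorescence, divide PE by its own zero-time value, and plot it against preincubation time alongside APC and raw PE. Compare early enhancement between treatments, paired across the four mice. Independent binding predicts a flat or falling curve, whereas cooperativity predicts an early rise above one, followed by decline as sites fill. A rise with vehicle that shrinks after cyclodextrin, with comparable surface TCR, supports cholesterol-dependent cooperativity, especially if cholesterol repletion restores it. An equal normalised rise argues against dependence, even if absolute binding falls.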